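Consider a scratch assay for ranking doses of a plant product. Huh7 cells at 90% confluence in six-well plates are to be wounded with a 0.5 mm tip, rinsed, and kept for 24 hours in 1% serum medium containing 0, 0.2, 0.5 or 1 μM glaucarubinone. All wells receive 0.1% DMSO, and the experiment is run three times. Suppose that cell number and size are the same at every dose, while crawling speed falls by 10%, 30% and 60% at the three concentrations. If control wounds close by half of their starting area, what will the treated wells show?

Let's start with the geometry. If the wound is about 500 μm wide, half closure means each edge advances 125 μm in 24 hours, or roughly 5 μm per hour. The edges never meet, so there is no ceiling to hide differences, and the area recovered should scale with edge speed.

Now suppose we got the ranking wrong while the vehicle wells looked fine. What could they have missed? The first candidate is that the drug kills cells, slows division or shrinks them, leaving a gap that we blame on migration. That would normally deserve attention with glaucarubinone, but we have stipulated equal cell number and size at every dose, so it cannot explain a difference here.

Next, some closure could come from division and spreading, which would continue despite slower crawling. If that supplied a fifth of control closure, our top dose would close 26% of the wound instead of 20%. That compresses the effect but preserves the order. To erase the dose response, it would have to supply most of the closure, which is unlikely over one day in 1% serum, with a subconfluent sheet under little crowding pressure.

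Finally, we could be misled by the scratch itself. The same 250 μm of total advance closes 50% of a 500 μm wound but only 45% of a 550 μm wound, matching the whole effect of our lowest dose. Such variation is plausible by hand, but it should not track dose, and we can remove most of it by imaging the same fields at both times and also calculating the distance advanced.

So we expect dose-dependent slowing, with about 45%, 35% and 20% closure at 0.2, 0.5 and 1 μM, against 50% in controls. That leaves 55%, 65% and 80% of the starting area open. The assay should rank the doses correctly, although 0.2 μM may be hard to distinguish from vehicle.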